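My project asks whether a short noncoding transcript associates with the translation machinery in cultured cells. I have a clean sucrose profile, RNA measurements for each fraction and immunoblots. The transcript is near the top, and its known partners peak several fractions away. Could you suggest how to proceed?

Such profiles arise after hours of dilution and sedimentation, during which a weakly attached RNA can leave both partners and ribosomes. Secure it beforehand with roughly 2% formaldehyde on cells for 10 minutes at room temperature, as gentler treatment may miss it. Quench, then lyse with sonication, which leaves fixed polysomes detectable. This dose is only a starting point, so titrate from zero to above 2%, following the transcript's share at 40S and heavier. Keep raising it while retention improves and lysis stays efficient, accepting wider peaks as the cost.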